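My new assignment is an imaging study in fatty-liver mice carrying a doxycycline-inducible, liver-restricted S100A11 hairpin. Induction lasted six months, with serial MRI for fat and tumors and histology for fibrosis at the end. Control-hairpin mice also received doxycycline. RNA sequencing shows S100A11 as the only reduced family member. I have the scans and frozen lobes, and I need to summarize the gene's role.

Sequencing counts transcripts, so it shares qPCR's blind spot: chronic S100A11 knockdown may cost the liver some S100A10 protein without touching its RNA. That is not established for every system. I will check by immunoblotting both groups' lobes with antibodies specific to each protein.

A drop could flatter my fibrosis result and cancel out tumor protection on MRI. Its effect on fat is disputed among labs, so I would request an S100A10-only knockdown cohort under our conditions. Meanwhile, I will describe these as treatment effects.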